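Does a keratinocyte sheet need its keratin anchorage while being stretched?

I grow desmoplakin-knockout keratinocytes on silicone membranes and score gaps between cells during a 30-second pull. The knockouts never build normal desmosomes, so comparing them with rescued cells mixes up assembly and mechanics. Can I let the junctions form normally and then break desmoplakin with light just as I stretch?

Best answer: Yes. Rescue with two desmoplakin halves joined through AsLOV2 and Zdk2, choosing V416L because its slow rebinding keeps the link open between flashes. Unlit, the pair bears around 10 pN for minutes. Release it during the pull with repeated 458 nm pulses near 3 mW/cm², and check that stretched, unlit junctions hold, since few proteins have been tried. Don't count on stretching to pull a photocleavable PhoCl or PhoCl2c insert apart promptly. Those can fail in loaded talin even under far brighter light.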